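A mass spectrometrist would expect that losing reagent ions costs an equal share of signal. When lead-containing ions detect chlorine, however, phosphorus removes proportionally more reagent than signal, probably because the resulting ions remain reactive. Correcting by the reagent ions therefore reports too much chlorine.

A blot can mislead similarly. The drug CHIR99021 can reduce the abundance of the kinase it inhibits, so the phosphorylated-to-total ratio climbs even with an unchanged phosphorylated band. In both cases, a shrinking denominator looks like a gain.

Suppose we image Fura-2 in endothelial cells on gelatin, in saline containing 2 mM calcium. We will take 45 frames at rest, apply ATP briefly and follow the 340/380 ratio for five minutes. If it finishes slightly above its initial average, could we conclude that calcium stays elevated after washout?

This conclusion also rests on a quotient, which can rise simply because its lower term falls faster.

| Case | Numerator | Denominator |
|---|---|---|
| Chlorine | Analyte signal | Reagent ions |
| Blot | Phosphorylated kinase | Total kinase |
| Fura-2 | 340 signal | 380 signal |

Faster fading at 380 would create a false plateau, whereas faster fading at 340 could hide a real one. Unlike the first two cases, the direction has to be measured in each recording.

The ratio does not reliably cancel fading, so correct it before deciding. Fit D(t) = a·exp(−bt) to the field's average over the 45 resting frames, allowing either sign of b. Extrapolate and multiply each cell's ratio by D(0)/D(t). Never anchor the curve on the last frames, which would erase any real plateau. An elevation is credible if it persists while corrected nonresponding cells stay flat.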